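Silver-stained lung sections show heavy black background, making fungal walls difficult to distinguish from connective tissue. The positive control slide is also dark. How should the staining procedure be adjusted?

Shorten the time in methenamine silver first. Assuming this is a Grocott stain, a dark control and blackened connective tissue most likely mean overdevelopment.

1. Control the endpoint by microscope. Run spare control sections in silver at 56 to 60°C, removing one every five minutes from about 10 minutes. Rinse in warm distilled water and choose the time that gives dark brown fungal walls on pale golden tissue. Measure the solution temperature, since overheating accelerates deposition.

2. Check oxidation. If collagen and elastin darken as quickly as the fungi, use fresh 5% chromic acid for one hour at room temperature, followed by 1% sodium bisulfite for one minute. Exhausted chromic acid, or substituting periodic acid, leaves more background.

3. Prepare working silver just before use. Cloudiness, a mirrored jar or deposits outside the tissue indicate breakdown or contamination. Use acid-cleaned glassware, plastic forceps and several distilled water rinses beforehand.

4. Tone in 0.1% gold chloride for two to five minutes, then remove unreduced silver with 2% sodium thiosulfate for two to five minutes. Keep the light green counterstain pale.

Once the control shows crisp black walls on green, stain fresh lung sections, which is more reliable than destaining. Some elastin staining may remain. If background still obscures the fungi, use PAS with diastase on an adjacent section.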